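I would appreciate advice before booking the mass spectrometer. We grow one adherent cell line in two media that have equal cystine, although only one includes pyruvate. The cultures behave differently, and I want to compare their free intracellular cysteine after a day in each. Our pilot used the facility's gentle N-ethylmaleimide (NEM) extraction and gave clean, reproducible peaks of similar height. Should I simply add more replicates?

More replicates will not settle this, because the extraction changes what you want to measure. Pyruvate ties up cysteine in an equilibrium, and removing the free thiol with NEM runs that equilibrium backwards. Your pilot therefore describes the combined pool, however gentle the capping was.

The essential change is to harvest a second set into 80% methanol alone. In those extracts, target 1DC and 3GC, stable thioethers that arise when free cysteine meets triose phosphates inside the cell. Prepare reference compounds by reacting labelled cysteine with each triose phosphate, and add equal amounts to samples adjusted for cell volume. Use HILIC with m/z 192.0336 in negative mode, matching retention and fragments to exclude the isomer carboxyethylcysteine. Calculate each native-to-labelled area ratio, then divide by the pyruvate-free mean.

If those values drop while the pyruvate adduct 2MTDC (m/z 190.0180, measured unspiked) climbs, sequestration is likely. Rule out shifts in triose phosphates and export into spent medium. You will get relative changes only. Since support comes from few cell types, first test the response across 50–800 µM cystine.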